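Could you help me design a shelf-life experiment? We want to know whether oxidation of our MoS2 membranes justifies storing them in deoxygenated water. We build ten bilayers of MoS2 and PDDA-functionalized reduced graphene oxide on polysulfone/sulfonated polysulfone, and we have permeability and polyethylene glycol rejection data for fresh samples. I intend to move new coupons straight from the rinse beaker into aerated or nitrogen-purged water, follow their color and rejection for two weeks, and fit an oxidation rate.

Partially dry the coupons at 60 °C for 10 minutes before they enter either storage bath. Never-dried coatings can peel from this support under water. Peeling makes a membrane paler and leakier, which are the very changes you plan to read as oxidation, so your fitted rate could largely reflect lost film.

1. Make all coupons alike, using polycation sheets close in size to the MoS2. Deposit each layer for about 15 minutes at 0.5 g/L and pH 7, with a rinse after each. Ten bilayers is reasonable, but delamination starts beyond roughly twelve.
2. Apply the short drying step after the last rinse, then immerse the coupons promptly. Full dehydration would cost the support its permeability, whereas this treatment should cost your membranes about a fifth of theirs.
3. Store each coupon in its own vial, and include a few undried ones in both kinds of water. Look for floating brown film and exposed support. The evidence for improved adhesion is only visual and covers one drying condition, so settle on the mildest treatment that holds your coating before starting the main series.
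4. Take new baselines, since your existing values describe undried material. Find permeability from volume/(area × time × pressure) for coated and uncoated supports, each with and without drying. A larger drop in the coated samples points to restacking.
5. Measure steady-state polyethylene glycol rejection, 1 − permeate concentration/feed concentration, at the start and after one and two weeks. Good flux cannot establish that the film is still there.
6. Whenever a coupon fades or leaks, inspect it and its vial for detachment before including it in the fit.

Rejection may well hold for the whole fortnight, leaving no decay to fit. If attached coatings deteriorate faster in aerated water, confirm oxidation chemically before reporting a rate or changing your storage practice.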